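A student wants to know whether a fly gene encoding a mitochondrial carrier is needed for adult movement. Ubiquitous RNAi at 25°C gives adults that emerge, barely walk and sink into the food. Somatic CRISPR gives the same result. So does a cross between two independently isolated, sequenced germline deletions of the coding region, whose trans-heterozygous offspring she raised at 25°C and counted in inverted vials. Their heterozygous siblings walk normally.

Base the conclusion on the deletion flies, and report that the gene is required for normal adult movement. Agreement between RNAi and somatic CRISPR can mislead when it is the only evidence, because unrelated side effects can each leave flies too weak to walk. Here, animals carrying two independent null alleles show the same defect at the same temperature, so that concern does not apply. Give the fraction of immobile adults for the nulls and their siblings, and present the knockdowns as supporting evidence. Rescue would further strengthen the claim.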